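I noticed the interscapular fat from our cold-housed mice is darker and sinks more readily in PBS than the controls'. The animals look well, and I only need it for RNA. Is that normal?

Yes, that's normal, and it's just what you'd expect from cold-activated brown fat. The cells burn through their stored triglyceride to make heat, so the lipid droplets shrink and the tissue becomes denser and sinks more readily. The darker colour comes from having less pale lipid and more blood flow, plus more mitochondria and vessels if the exposure lasts days to weeks. Controls hold more lipid and look paler, particularly if they're housed near thermoneutrality. With the animals looking well, there's nothing here to troubleshoot, and the tissue is fine for RNA.

The main thing to watch is consistent dissection. Trim away the overlying white fat and any attached muscle equally carefully in both groups, since either can skew expression, and darker brown fat is a little harder to distinguish from muscle. Work quickly, keep any PBS rinse brief and cold, blot, and snap-freeze in liquid nitrogen. Collect the groups at the same time of day, and keep the cold mice cold until collection, because some thermogenic transcripts change quickly on rewarming.

For extraction, homogenise about 20 to 30 mg straight from frozen in 1 ml TRIzol or QIAzol. Spin at 12,000 g for 5 to 10 minutes at 4°C before adding chloroform, and transfer the liquid beneath the fat layer to a fresh tube. The controls will probably have more of that layer, but treat all samples alike. A column cleanup with DNase afterwards gives clean RNA for qPCR or sequencing. The cold samples may yield more RNA per milligram, so simply put equal amounts into the reverse transcription.

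If you're doing qPCR, Tbp and Rplp0 are reasonable reference genes to try, provided you check that they hold steady between groups, as Gapdh and Actb can move with cold. Ucp1 makes a handy confirmation of the response, along with Dio2 and Ppargc1a after a few hours of cold or Elovl3 after longer exposures.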